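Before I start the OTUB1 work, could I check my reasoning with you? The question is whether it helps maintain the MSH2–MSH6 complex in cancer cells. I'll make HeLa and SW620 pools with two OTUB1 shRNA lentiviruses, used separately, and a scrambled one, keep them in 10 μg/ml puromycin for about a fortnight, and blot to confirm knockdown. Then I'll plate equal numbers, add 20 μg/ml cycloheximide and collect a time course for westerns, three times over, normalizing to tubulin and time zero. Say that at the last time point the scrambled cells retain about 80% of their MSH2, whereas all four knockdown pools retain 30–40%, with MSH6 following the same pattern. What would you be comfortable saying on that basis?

The first thing I ask with hairpins is whether they could be hitting something else. Here, though, two different sequences would each need an unintended target that destabilizes the same proteins, to about the same extent, in both cell lines. That is much less likely than their acting through the target they share, which you will have confirmed is depleted. The scrambled pools also go through the same infection, selection and cycloheximide treatment.

Normalizing to time zero means you are comparing loss of existing protein, whatever the starting levels. Assuming simple exponential decay, 30–40% remaining against 80% corresponds to roughly four to five times faster turnover, which is well beyond ordinary blot variation if it holds over three runs. MSH6 following along makes sense, since it depends on MSH2 for its stability.

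So I would be comfortable saying that OTUB1 helps maintain the MSH2–MSH6 complex in HeLa and SW620 cells by slowing the degradation of its subunits. How it does so is the next question, but your reasoning holds.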